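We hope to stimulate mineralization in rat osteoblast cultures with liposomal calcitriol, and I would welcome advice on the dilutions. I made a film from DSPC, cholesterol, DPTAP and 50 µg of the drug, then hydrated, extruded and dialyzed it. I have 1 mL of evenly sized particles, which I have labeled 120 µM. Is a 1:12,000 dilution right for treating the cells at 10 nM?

Your tube is probably nearer 2.4 µM, so that dilution would deliver around 0.2 nM. DSPC membranes containing cholesterol hold on to roughly 2% of calcitriol through this process, even when the particles look perfect. An anionic version does no better. Substitute unsaturated DOPC for DSPC and expect about 60%, or around 70 µM, with similar size and zeta potential. Those percentages may shift with your recipe, so assay the dialyzed stock by reversed-phase HPLC. Divide the measured concentration in nM by 10 to get your dilution factor.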